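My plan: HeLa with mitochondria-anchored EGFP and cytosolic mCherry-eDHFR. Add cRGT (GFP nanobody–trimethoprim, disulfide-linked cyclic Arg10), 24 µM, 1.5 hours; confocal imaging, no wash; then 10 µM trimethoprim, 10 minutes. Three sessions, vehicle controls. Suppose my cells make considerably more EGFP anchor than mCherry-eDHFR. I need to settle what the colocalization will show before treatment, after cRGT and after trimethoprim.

Cyclic Arg10 carries the conjugate into the cytosol, where the disulfide is reduced and the peptide released. The nanobody binds EGFP and the trimethoprim end binds eDHFR, bridging the two proteins noncovalently. Excess anchor favours recruitment, because there are more than enough docking sites and conjugate bound to any of them can capture eDHFR.

Could the conjugate harm the cells enough to confuse this? Trimethoprim binds bacterial DHFR thousands of times more tightly than the human enzyme, and 1.5 hours is too short for meaningful folate stress. Arginine-rich peptides can damage membranes at high doses, but this brief exposure should be tolerated. Damage would also tend to make mCherry leak out, and would not produce mitochondrial recruitment that trimethoprim reverses within minutes. Toxicity doesn't change my prediction.

Before treatment, I expect green mitochondria and diffuse red fluorescence, with low colocalization. Vehicle controls should stay that way.

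After cRGT, mCherry should concentrate on the green mitochondria and the cytosol should dim markedly, giving a large rise in Pearson correlation. With anchor in excess, most of the mCherry can be recruited. The conjugate is not fluorescent, so leaving it in the medium adds no background.

After 10 µM trimethoprim, free drug should compete for eDHFR and release mCherry within the 10 minutes, while EGFP stays on the mitochondria with nanobody attached. Colocalization should therefore go from low to high and back to near baseline.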